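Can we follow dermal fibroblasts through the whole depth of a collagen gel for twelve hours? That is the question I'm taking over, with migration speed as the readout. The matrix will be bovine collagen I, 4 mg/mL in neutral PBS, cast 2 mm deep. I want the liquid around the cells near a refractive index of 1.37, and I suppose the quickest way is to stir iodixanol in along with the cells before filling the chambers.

That shortcut should leave me with chambers of liquid. Cell-free collagen of this kind fails to set in the usual half hour at 37°C with only 3% iodixanol, and I need far more. Using index ≈ 1.335 + 0.0016 × percent iodixanol, I get about 22% w/v for 1.37. Iodixanol itself is responsible, since gelling returns when it is dialyzed away. I won't build a schedule around the hope that longer warming helps.

Does it have to be there during setting? If so, a covalently photocrosslinked resin of norbornene-modified collagen and thiolated gelatin would be workable. But that is mostly gelatin, and I want migration through native fibrils. I only need the optics right at the microscope, so adding iodixanol to a finished gel is the route to try.

First, I'll neutralize the collagen on ice at 1x salt and add cells suspended in iodixanol-free medium.

Second, I'll cast thinly. Equilibration should take roughly four hours at 2 mm but only one at 1 mm, so I'll halve the depth. The gels get 30–60 minutes at 37°C, until set.

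Third, I'll make isotonic medium with about 22% iodixanol and adjust it on the refractometer to 1.37–1.375. I'll overlay the gel and exchange the liquid two or three times, since water in the gel dilutes the first addition, and allow the estimated hour. The imaging bath needs iodixanol too, or it will diffuse back out.

I'll do all this on a spare before anything valuable, because soaking might alter fibrils that have already formed. I'll tilt it beside an untreated gel at intervals across the full twelve hours, then examine viability and spreading.

This week goes to that pair of spares. Tracking starts once the soaked one holds as well as its partner and the cells look healthy.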